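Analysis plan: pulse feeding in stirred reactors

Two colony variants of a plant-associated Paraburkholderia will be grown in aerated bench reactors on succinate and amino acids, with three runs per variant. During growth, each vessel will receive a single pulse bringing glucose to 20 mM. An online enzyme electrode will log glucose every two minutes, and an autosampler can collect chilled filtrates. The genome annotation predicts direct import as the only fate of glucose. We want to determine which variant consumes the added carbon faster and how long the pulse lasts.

The primary outcome will be the decline in glucose plus its extracellular oxidation products. The electrode responds identically whether glucose is taken up or converted to gluconate, so its trace could reach baseline with most of the added carbon still in the broth. Related Burkholderia carry out this conversion despite having no annotated glucose dehydrogenase. We will therefore not rely on the predicted pathway.

Sampling. We will retain sterile medium and collect filtrates just before the pulse, immediately after mixing and onward through stationary phase. Sampling will become more frequent as the electrode reading nears zero and continue afterward, when accumulated gluconate is likely to be used.

Measurement. Glucose and gluconate will be quantified together by proton NMR against an internal standard. We will also examine the spectra for 2-ketogluconate.

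Calculation. S will be the summed concentration of these three compounds in mM, with time zero set immediately after mixing. Net sugar carbon consumed will be 6 × [S(0) − S(t)] mmol/L. For each interval, six times the fall in S divided by the elapsed hours will give the rate used to compare variants.

Timing. Individual compounds and S will be plotted with biomass. Consumption will be considered detectable once the fall in S exceeds variation among replicate runs. The pulse will count as spent when S is indistinguishable from zero.

Carbon check. We will confirm that new biomass is plausible given the sugar, succinate and amino acids removed, allowing for respiration and other secreted products.

Interpretation. Gluconate might temporarily hold from about a third to most of the pulse, and the variants may differ. This expectation has a slender basis and may not transfer to our organism or reactors, so no fixed correction will be applied. The electrode will serve as an uptake estimate only if oxidation products remain negligible throughout. Runs lacking filtrates will be reported as glucose disappearance and left out of the ranking. We will not attribute a smaller gluconate peak to slower production or faster uptake, because concentrations cannot separate the two.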